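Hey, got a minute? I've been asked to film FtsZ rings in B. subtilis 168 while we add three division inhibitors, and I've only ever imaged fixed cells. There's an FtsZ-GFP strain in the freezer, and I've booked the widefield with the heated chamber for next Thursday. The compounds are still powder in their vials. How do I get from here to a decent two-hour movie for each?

I'd grow the cells on agarose pads and use Thursday to get an untreated movie working before trying the drugs. This week, check the strain's genotype for inducer requirements, make stocks (usually 10 mM in DMSO, if soluble), freeze aliquots and measure each MIC in that strain. Run untagged 168 alongside for all three, since a tag may change sensitivity to one compound and not another. A modest shift is fine for filming, provided you report it and dose from the GFP strain's own MIC.

Streak on Tuesday and start an overnight on Wednesday. On Thursday, dilute into CH or a defined medium, since LB autofluoresces, and grow to an OD600 of 0.2 to 0.3. Use 30°C, which FtsZ fusions often tolerate better, and preheat the chamber for two hours to limit drift.

Spot 1 µL onto 1.5% agarose in medium, leaving air beside the pad because Bacillus needs oxygen. With a 100x objective and autofocus, take phase and GFP images every two minutes at five positions, starting at 100 ms and low power. If untreated cells stop dividing, reduce the light.

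For treatment, cast pads with two to four times the MIC, alongside a matched DMSO control below 1%, and note the mounting time. You'll miss the first five to ten minutes. To see the same cells before and after, add drug on top of a thin pad in a glass-bottomed dish, accepting a diffusion delay, or borrow a microfluidic system for precise timing.

Book more sessions now, as you'll want three independent cultures per compound.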